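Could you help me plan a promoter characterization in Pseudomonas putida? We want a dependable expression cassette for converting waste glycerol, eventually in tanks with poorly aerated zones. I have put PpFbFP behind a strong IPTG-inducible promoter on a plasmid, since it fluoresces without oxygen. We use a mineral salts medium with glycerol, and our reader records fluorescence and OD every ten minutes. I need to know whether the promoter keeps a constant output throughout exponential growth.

Validate the reporter before interpreting its curve. In E. coli, strongly expressed PpFbFP and EcFbFP can give declining fluorescence/OD from a steady promoter in minimal medium, especially with glycerol. Degradation explains part of this, and limited flavin supply might contribute. The evidence is narrow and may not carry over to Pseudomonas, so check as follows.

1. Make iLOV your first candidate, and build a YFP or GFP version with the same promoter, vector and host. This comparison matters most. A degradation tag will not rescue a drifting reporter.

2. Grow these, your PpFbFP strain and nonexpressing cells in your glycerol medium at several IPTG levels, such as 0.01 to 10 mM. Aerate well, because the benchmark requires oxygen.

3. Read the flavin reporters at 450 nm excitation and 495 nm emission. Obtain c by subtracting the nonexpressing cells' fluorescence/OD from each culture's ratio. Take care here, since iLOV has roughly one-eighth the brightness of EGFP.

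4. Find each culture's straight stretch of ln(OD) against time, and fit the growth rate μ. Slower growth reveals burden, although normal growth does not guarantee faithful reporting.

5. Over that stretch, fit the slope s of ln(c). Net fluorescence production per biomass equals c(μ + s). If s is near zero, the signal is at steady state. Near −μ, there is no net production, and anything steeper requires loss beyond dilution.

6. Credit a trend to the promoter only when the benchmark shares it. If they disagree, run Western blots on equal biomass from three exponential-phase times. Weakening bands suggest degradation or reduced synthesis, while constant bands with fading fluorescence suggest incomplete flavin loading. Then change reporters or find conditions where the profiles match.

Finally, compare iLOV with mRNA under oxygen limitation before relying on it in your tanks. Agreement in air does not establish its accuracy there.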